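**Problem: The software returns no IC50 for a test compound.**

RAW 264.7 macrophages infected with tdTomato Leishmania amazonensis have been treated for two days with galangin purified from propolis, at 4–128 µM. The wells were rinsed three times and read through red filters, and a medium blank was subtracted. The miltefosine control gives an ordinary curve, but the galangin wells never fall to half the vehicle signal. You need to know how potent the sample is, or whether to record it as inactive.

**Likely cause.** Galangin may be hiding its own effect. In macrophage cultures, flavonol aglycones can generate red background from a few tens of micromolar upward, which the reader cannot distinguish from surviving parasites. Further rinsing or blank subtraction may not cure it. Do not record the sample as inactive on this evidence.

**Remedy.** Repeat the experiment and obtain the IC50 by microscopy.

1. Check the endpoint against an untreated time course. A 48-hour treatment is workable, but reporter signal can drop after day two of infection.
2. Prepare chamber slides and a fresh plate with the same infection, doses and vehicle.
3. Fix the slides and stain with Diff-Quik or Giemsa. Using oil immersion, count the amastigotes in 200–500 macrophages from each culture.
4. Compute the infection index by multiplying the percentage of infected macrophages by their mean amastigote count.
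5. Convert to inhibition with 100 × (1 − treated index/vehicle index), and fit by nonlinear regression. Report this IC50.

**Deciding which plate readings to keep.**

1. Include uninfected macrophages at each galangin dose, and wash them before reading. A medium blank cannot show what cells retain.
2. Set aside doses where these wells exceed the variation of vehicle-treated cells, or where infected wells become brighter with more compound.
3. For the rest, subtract background and apply 100 × (1 − treated signal/vehicle signal). Fit a curve only if the values fall on both sides of 50%. Otherwise, list them beside the microscopy result.

**Before reporting.** Verify that counts and fluorescence agree for miltefosine, which shows only that the reporter works. Measure the macrophage CC50 over the same two days and give CC50/IC50. Galangin can harm host cells near its active concentration, so parasite loss may reflect that damage.

**Uncertainties.** Spectral overlap from cell-associated compound is the suspected mechanism, and the onset concentration rests on little evidence. Rely on your own uninfected controls, and accept a correction based on them only after it matches slide counts.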